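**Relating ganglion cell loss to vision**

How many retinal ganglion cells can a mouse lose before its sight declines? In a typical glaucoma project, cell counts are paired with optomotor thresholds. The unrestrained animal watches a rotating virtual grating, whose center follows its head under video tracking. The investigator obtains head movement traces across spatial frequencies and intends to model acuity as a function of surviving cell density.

The model requires thresholds measured without the display agitating the animal. Although immediate recentering gives the best geometry, it also makes stripes expand abruptly on one side. A mouse may treat this as looming and dart away, pulling the center along and provoking itself again. The resulting oscillation could depress measured acuity by an unknown amount.

Recentering should therefore be slower than tracker noise alone requires. Calculate the center as c[t] = (p[t] + ... + p[t−N+1])/N, where p is head position and N initially spans about 0.7 seconds. Grating rotation and the head angles being scored bypass this average.

Because the effect rests on qualitative observation, the window must be established on each rig. Use living animals, since only they can respond to the display. Record head and center together, and increase N until alternating shifts and jerks disappear.

The fractional error in spatial frequency is at most roughly the centering offset divided by screen distance, typically a few percent on a small platform. Hold N constant across animals, collect the thresholds, and then relate them to cell density.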